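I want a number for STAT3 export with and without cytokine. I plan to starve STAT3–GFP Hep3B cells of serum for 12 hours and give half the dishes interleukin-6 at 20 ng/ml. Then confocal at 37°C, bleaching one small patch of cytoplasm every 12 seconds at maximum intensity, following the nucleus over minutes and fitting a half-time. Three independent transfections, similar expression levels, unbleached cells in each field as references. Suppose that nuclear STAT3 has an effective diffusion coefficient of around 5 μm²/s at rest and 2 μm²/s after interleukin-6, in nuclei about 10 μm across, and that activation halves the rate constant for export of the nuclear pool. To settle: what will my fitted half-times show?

Slower nuclear diffusion could imitate slower export if reaching the envelope took an appreciable part of the decay. For a 5 μm radius, r²/6D gives roughly 0.8 seconds at rest and 2 seconds after interleukin-6. Both are far shorter than the bleach interval and a decay lasting minutes, so the nucleus stays well mixed. I will correct for imaging losses with the reference cells and fit the decay once the cytoplasm is dark, when little fluorescent protein can re-enter. The half-time is then approximately ln 2 divided by the export rate constant. My half-times should be roughly twice as long with interleukin-6, reflecting the halved export rate constant.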